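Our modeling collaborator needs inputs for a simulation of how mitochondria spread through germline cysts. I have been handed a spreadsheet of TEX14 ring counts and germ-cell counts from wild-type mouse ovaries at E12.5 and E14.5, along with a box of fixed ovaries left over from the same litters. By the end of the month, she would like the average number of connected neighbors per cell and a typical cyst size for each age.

Both inputs depend on what a ring count means. TEX14 arrives after bridges form, so I should expect this sheet to miss about half at E12.5 but only a tenth at E14.5. If I pass it on, her simulation will treat maturation as new routes for mitochondria.

I need to stain the leftovers for RacGAP, TEX14, germ cells and membranes, then take stacks at steps no larger than 0.5 µm. I will keep TEX14 switched off while finding RacGAP rings between germ cells, checking in three dimensions to exclude midbodies and remnants. Her connections per cell will be 2B/N, for B bridges among N germ cells. Afterward I will score TEX14, patches included, and send the positive fraction as a separate maturity value.

Simply doubling the early counts is tempting, but that factor is thinly supported, so I will measure ours. I must also tell her that staining cannot prove a RacGAP-only ring is open.

I cannot get cyst size from this spreadsheet. Cysts fragment as they grow, so that input needs sparse lineage labeling.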